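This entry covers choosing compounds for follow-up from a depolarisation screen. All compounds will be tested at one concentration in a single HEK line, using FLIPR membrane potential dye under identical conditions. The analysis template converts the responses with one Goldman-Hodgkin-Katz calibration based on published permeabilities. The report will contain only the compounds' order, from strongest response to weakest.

Only an order is being reported, and every compound shares one calibration. Published permeabilities can cut millivolt estimates by a third to a half in some HEK cultures, which matters when voltages are quoted or used as cutoffs.

1. Calculate each background-subtracted response over baseline, F/F0, to allow for starting brightness.
2. Apply ΔV = (RT/F꜀) × ln(F/F0)/|z|, where F꜀ is Faraday's constant. Use one apparent charge, |z|, throughout, so that any error rescales all responses equally.
3. Keep the existing calibration and submit the sorted list, because equal rescaling cannot change the order.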